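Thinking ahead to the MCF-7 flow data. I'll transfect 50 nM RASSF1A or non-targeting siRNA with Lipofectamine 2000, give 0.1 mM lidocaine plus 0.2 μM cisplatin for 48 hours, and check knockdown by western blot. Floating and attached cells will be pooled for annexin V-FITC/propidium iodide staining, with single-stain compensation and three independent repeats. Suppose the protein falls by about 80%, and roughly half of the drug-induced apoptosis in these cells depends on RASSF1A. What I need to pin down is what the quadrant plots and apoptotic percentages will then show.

Let's split apoptosis into background and a drug-induced increment. Removing 80% of the protein from a pathway carrying half that increment cuts it by roughly 40%, assuming a proportional response.

Could the two siRNAs cause different background death and fool us? They would have to differ by about as much as the expected rescue. Both arms get the same lipid and RNA dose, and RASSF1A is largely silenced in untreated MCF-7, so a difference that large is unlikely. Drug-free wells for each siRNA would give us the baselines to subtract.

We might also worry that MCF-7 lacks caspase-3, but these cells can still expose phosphatidylserine, and pooling the floaters retains late deaths. That may affect timing in both arms without erasing the comparison.

So, with annexin on the horizontal axis, we expect knockdown to leave more cells in the viable lower-left quadrant and fewer in the early apoptotic lower-right and late apoptotic upper-right combined, with little change at upper-left. For illustration, if background is 5% and treated control cells reach 25%, knockdown should give roughly 17%. The absolute percentages depend on the response to these mild doses, but we should see a partial rescue that stays above background.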